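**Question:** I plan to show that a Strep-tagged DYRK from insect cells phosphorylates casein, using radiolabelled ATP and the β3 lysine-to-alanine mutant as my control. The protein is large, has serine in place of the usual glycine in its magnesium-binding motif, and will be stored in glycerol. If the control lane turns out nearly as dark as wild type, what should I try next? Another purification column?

**Best answer:** Your comparison assumes that one substitution abolishes a function. Small changes often just weaken it, and the remainder gets blamed on something else. In the chloride channel CLC-0, a mutation supposed to hold the slow gate open still lets it shut, and those closures get attributed to the fast gate.

You could likewise blame a contaminant for your own kinase's work, and spend weeks trying to purify it away.

With an atypical DYRK, the lysine mutant may be roughly half active, though nobody knows how common this is. It can even be strongly dominant negative in cells when some much less active mutants aren't, so only an enzyme assay can pick your control.

Try more mutants first: activation-loop tyrosine to phenylalanine, substitutions at unusual loop residues, and the catalytic aspartate. Purify all identically, include a mock, and compare equal amounts in the linear range on one unsaturated exposure. If a well-behaved mutant falls near the mock, shared contamination is unlikely, and you should adopt it as your control.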